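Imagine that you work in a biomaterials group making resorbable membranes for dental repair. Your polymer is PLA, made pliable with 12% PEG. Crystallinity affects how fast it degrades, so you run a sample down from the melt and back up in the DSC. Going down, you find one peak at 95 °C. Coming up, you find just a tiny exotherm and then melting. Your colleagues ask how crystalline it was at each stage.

Curves like these can arise from two separate episodes of growth. During cooling, PEG helps the chains pack into ordered α crystals at temperatures where pure PLA would give the looser α′. During reheating, some α′ grows too gradually to make a peak, and its conversion supplies that tiny exotherm.

So both clues tempt you to call everything α′. You would then divide by 81 J/g when you needed 106, and land about three-tenths too high.

Instead, give each stage its own form. Take the liquid's heat capacity as your baseline, integrate the excess from the melt, and divide by the actual PLA fraction. That is H. The α reference, Δhα, is 45.7 + 0.74T − 0.0011T² J/g, with T in Celsius, and Δhα′ is 24.8 lower. Your cooled crystallinity, Xα, is the greatest H/Δhα on cooling. For reheating, keep Xα fixed and add (H − XαΔhα)/Δhα′. Past the exotherm, simply use H/Δhα.

At this composition the assignments rest on inference, so say so, and collect X-ray patterns before and during reheating if you can.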